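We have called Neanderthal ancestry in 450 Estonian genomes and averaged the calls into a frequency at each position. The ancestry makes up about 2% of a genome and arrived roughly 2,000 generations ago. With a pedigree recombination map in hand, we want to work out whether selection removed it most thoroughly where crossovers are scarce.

The usual approach correlates 50 kb windows, wrongly assuming that averaging removes calling error. Ignoring false positives, observed frequency ≈ true frequency × detection probability, whatever the sample size. After t generations at recombination rate r per base, tracts span about 1/(rt) bases. Low r therefore eases detection, which can make the correlation negative, opposing selection's positive signal.

Detection also depends on caller and threshold, so vary both. Difference adjacent block means at every position, doubling the block width repeatedly. Correlate these Haar coefficients between maps, then with recombination where maps agree. Expect weak agreement below a megabase and good agreement above several, but verify this, since the evidence is limited.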